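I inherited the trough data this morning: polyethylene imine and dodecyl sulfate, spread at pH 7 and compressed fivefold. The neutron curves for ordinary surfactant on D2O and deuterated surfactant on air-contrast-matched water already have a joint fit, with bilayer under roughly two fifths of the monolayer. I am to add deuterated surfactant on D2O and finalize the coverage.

I am tempted to carry that coverage over, but two matching curves cannot vouch for another isotopic composition. With both surfactant and water deuterated, even this much can drop below detection.

I'll start by simulating just the monolayer and its bound polymer. Those parameters stay linked throughout, as do the deeper thicknesses. The amounts of bilayer and of polymer underneath it get their own values per curve, down to zero, unless that brings no clear gain over linking them. A zero would only mean nothing was resolved, so I'd request repeat films.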